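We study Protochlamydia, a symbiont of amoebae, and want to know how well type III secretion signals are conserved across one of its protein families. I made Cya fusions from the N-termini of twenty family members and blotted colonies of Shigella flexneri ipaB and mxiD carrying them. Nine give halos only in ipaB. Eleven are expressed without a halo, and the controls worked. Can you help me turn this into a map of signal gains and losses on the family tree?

A tree drawn today could show losses that never happened. A halo confined to ipaB establishes a signal, but its absence excludes nothing. In a set rich in true substrates, more than half of the halo-negative fusions may be secreted, although your family could yield fewer.

1. Keep the nine positives, and retest all eleven others in liquid, however blank their surroundings looked. This matters most, and prediction software misses too many signals to replace it.

2. Grow both strains to exponential phase, including known secreted and non-secreted fusions. Separate cells from medium, concentrate the supernatant about 25-fold relative to the pellet, and immunoblot both for Cya.

3. Reprobe for every construct. The cAMP receptor protein must remain in the pellet to exclude lysis, and IpaD must enter the ipaB supernatant to show working secretion.

4. Weigh release against expression, since a very abundant fusion can leave a trace in concentrated medium without having a signal. Calculate (S/c)/(S/c + P) from the unsaturated supernatant and pellet intensities, S and P. Here c is the culture volume represented in the supernatant lane divided by that in the pellet lane. There is no validated cutoff, so compare with your reference fusions.

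5. Assign "signal" when a clear share is released by ipaB but not mxiD. Assign "no signal" when an expressed fusion is absent from the medium, or barely present despite very high expression. Leave it unresolved if expression or a control fails, or if mxiD releases it. Record the assay behind each call.

6. For remaining negatives, check start codons and orthologs in case you fused the wrong segment. Test fusions from cytosolic Protochlamydia proteins to gauge false positives.

Then draw the tree, treating losses as tentative because fusions can display signals poorly. Positives show recognition by Shigella, and delivery into amoebae requires its own evidence.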